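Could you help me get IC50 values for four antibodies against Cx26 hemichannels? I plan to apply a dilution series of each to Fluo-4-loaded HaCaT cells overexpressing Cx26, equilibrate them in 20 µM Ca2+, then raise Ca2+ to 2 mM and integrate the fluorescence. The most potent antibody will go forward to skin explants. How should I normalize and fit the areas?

Change your starting Ca2+ to 60 µM before collecting anything. In these cells, 20 µM abolishes the broad wave that follows the first spike. That wave provides much of your area, so losing it compresses the range over which you would fit potency. Equilibrate for 15 minutes at room temperature, raise Ca2+ to 2 mM, and record for ten minutes. Calculate fractional activity as (sample area − blocked area)/(untreated area − blocked area), using matched cultures with a validated blocker. Fit a sigmoid against log concentration and rank the resulting IC50 values.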